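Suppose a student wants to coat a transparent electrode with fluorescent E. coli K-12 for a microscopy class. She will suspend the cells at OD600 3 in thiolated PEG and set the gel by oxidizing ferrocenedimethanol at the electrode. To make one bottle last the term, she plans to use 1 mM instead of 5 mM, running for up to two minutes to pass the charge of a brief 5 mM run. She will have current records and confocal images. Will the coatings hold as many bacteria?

**1. Why is the usual reasoning, that equal charge makes equal gel, wrong here?**

Charge counts mediator oxidized, which need not translate into trapped cells. With live E. coli, 0.5–1 mM passes charge for two minutes while the cell-laden layer barely grows. Trapping is weak at 2 mM and strong at 5 mM. The cause is unsettled.

**2. Would diluting her culture to OD600 1 solve this?**

No. The pattern holds from OD600 1 to 6, so her coatings would still contain far fewer bacteria than those made at 5 mM.

**3. How should she choose a concentration?**

She should begin at 5 mM, a working value that may not be the optimum. To try less, she should deposit both mixtures to the same charge with her cells present, waiting equally long after loading because settling increases trapping. She should then rinse and compare thickness and cell signal in confocal stacks. A lower concentration is acceptable if both match. If it is much worse, as expected at 1 mM, she should add mediator instead of time.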